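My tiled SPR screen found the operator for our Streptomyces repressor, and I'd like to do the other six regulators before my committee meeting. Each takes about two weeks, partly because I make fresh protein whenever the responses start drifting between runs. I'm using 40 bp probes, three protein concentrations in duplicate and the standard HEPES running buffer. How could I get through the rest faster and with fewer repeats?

I'd screen all six at one concentration without duplicates, and save the full series for the hits. Finding the right tile only needs a yes or no, so this cuts the screening injections sixfold.

- Order all the probes now and purify the proteins in parallel. Test inverted repeats near each promoter first, especially those conserved in other Streptomyces, and tile the whole region only if they fail.
- For any MarR-family protein with even one cysteine, purify with 1 mM TCEP and add fresh 1 mM DTT to the running and dilution buffers from the first screen. Standard buffer has no reductant, and disulfide-linked dimers may give strong signals on every tile, hiding the operator.
- Screen at about 500 nM, with 60 seconds each for binding and dissociation. If everything binds, pre-reduce any such MarR protein and repeat with DTT before dropping to 50 nM, which can miss a weak site. For the others, go straight to 50 nM.
- Load different tiles in each available flow cell, keeping one as the reference. If you aren't already using ReDCaT, its single biotinylated linker lets you capture and strip unlabelled probes carrying a complementary overhang.
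- Confirm hits and their neighbours at three concentrations in duplicate, then truncate only the best tile.

I'd also stop treating drift as a reason to make more protein. Snap-freeze each prep in single-use aliquots with 10% glycerol, check that one still binds after thawing, and store the rest at -80 °C. Spin before use, dilute into low-binding tubes and keep the rack cool. Make sure your buffer contains 0.05% Tween 20.

Express responses as a percentage of the theoretical maximum for the DNA captured in that cycle, which removes loading differences. If drift remains, compare the old dilution with a fresh aliquot on a known positive probe:

- If the fresh aliquot restores binding, the protein is adsorbing or deteriorating in the rack. Dilute it later, try 0.1 mg/ml BSA, and add 0.5 mM TCEP if it has free cysteines and no reductant yet.
- If both are low and DNA capture has fallen, clean or replace the chip.
- If capture is normal but both are low, remake the buffer before repurifying.

Two or three instrument days per regulator is a reasonable target. Set aside any that show no binding, since they may need a ligand, phosphorylation or a different promoter.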